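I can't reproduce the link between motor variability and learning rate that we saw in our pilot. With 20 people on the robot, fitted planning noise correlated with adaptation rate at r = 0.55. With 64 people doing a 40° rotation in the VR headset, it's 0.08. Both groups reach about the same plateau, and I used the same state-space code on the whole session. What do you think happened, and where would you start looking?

My best bet is that the pilot overestimated the link, and that your fitted parameters mean something different in VR. Similar plateaus say little, since different mixtures of aiming and implicit adaptation can reach the same level.

1. The pilot estimate was probably inflated. Its 95% interval is roughly 0.14 to 0.80, against -0.17 to 0.32 in VR, so a true correlation near 0.2 fits both. Estimating noise and rate from the same trials also correlates their errors. Simulate a few hundred studies per design with independent parameters, refit them, and see how often you get 0.55.

2. A 40° rotation invites deliberate re-aiming. The model reads searching as planning noise and sudden insight as fast adaptation, which matters especially if the pilot perturbation was smaller or gradual. Look for jumps in individual curves and longer reaction times after onset. Planning noise also appears to grow with the fast learning state, so one variance for the whole session can understate it and inflate execution noise. If residual variance and lag-one autocovariance rise after onset, refit both datasets with two rates, adding fast planning variance proportional to the squared fast state, and compare AIC.

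3. The VR estimates may be unreliable. Tracking error and an unsupported arm add variability, making planning noise harder to isolate. Compute reach direction at the same point in both datasets, then repeat the simulation with a true correlation of 0.5 to see how much survives fitting.

I'd start with an afternoon of checks without the model. Plot everyone's learning curve and see whether the pilot correlation survives dropping each person in turn. Then, in both datasets, correlate late baseline SD with mean compensation over the first 10 to 20 rotation trials. A link in both points to the VR fit, and a link only on the robot suggests a task difference or a lucky pilot. Finding neither makes the simulations decisive, because baseline SD mostly reflects execution noise.

If it stays ambiguous, rerun with a long baseline, including trials without feedback, and a small or clamped rotation to limit aiming. You'd need about 85 people for 80% power at r = 0.3.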